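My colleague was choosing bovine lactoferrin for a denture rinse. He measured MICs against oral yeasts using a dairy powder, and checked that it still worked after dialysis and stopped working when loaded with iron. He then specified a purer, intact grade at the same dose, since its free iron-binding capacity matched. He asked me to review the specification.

The substitution is unsupported. His checks leave antifungal fragments in play, since dialysis can retain them and iron loading may suppress their release. Intact lactoferrin can need roughly sixteen times the dose of fragment-rich powder, and removing more iron may not close the gap. That estimate is tentative, so he should measure it. I would examine both grades for fragments using 100 μg gel lanes, then obtain MICs for untreated, depleted and loaded portions of each. Comparing the depleted grades isolates source, while comparing treatments within a grade isolates iron.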